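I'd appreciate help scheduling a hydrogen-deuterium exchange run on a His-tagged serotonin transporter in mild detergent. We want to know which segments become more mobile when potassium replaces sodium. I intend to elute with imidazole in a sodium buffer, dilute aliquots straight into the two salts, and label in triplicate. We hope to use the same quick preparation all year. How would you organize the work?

Diluting one eluate into both salts is the customary approach, but it assumes that whatever comes along affects both states equally. For this transporter in detergent, samples containing imidazole exchange more in several regions in potassium, with no substantial change in sodium. The surplus can imitate a potassium-induced increase, enlarge one, or hide protection. Triplicates will simply reproduce it.

The leading explanation is an action of imidazole itself, with leftover sodium and sample handling as less favored contributors. Since you want to rely on dilution all year, test it at the outset.

1. Calculate your carryover. Divide the eluate's imidazole concentration by the first dilution factor for the equilibration level, and divide again by the labeling dilution factor for the labeling level. Do the same for sodium.

2. Reserve some eluate from one batch, and dialyze the rest in two portions, one into each ion buffer. Keep detergent and pH matched.

3. For each ion, prepare dialyzed protein, dialyzed protein with pH-matched imidazole at your calculated levels, and reserved eluate diluted as you propose. Include both ions, because sodium alone would give false reassurance.

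4. Label all six conditions in triplicate at two or three times, and judge each peptide against your own replicate error.

5. Within each ion, compare diluted with dialyzed protein to learn whether preparation matters. Then see whether added imidazole recreates any difference, which tells you whether it accounts for that difference.

6. Compare the two dialyzed, imidazole-free conditions to obtain the ion effect. Do not reject peptides merely for being sensitive to preparation. Extracellular loop 3 and the intracellular part of transmembrane segment 12 lie in affected regions, yet potassium still raises their uptake after dialysis.

Adopt the quick preparation only if it makes no difference in either salt. Otherwise, put dialysis into every run on the schedule.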